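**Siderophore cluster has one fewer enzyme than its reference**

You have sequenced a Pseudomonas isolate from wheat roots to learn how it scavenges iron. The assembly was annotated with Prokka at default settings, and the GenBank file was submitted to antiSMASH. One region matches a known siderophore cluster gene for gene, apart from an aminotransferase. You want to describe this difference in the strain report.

A default Prokka annotation leaves out coding sequences that overlap predicted RNAs. Even a doubtful tRNA on the opposite strand can remove a whole enzyme gene, and antiSMASH inherits the omission. Switching on gene finding will not help, because it skips records that already have genes.

**Fix:** Start again from the unannotated assembly.

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir recheck isolate.fasta`

Treat the reference DNA likewise, keeping its curated names, and compare the clusters by protein similarity and gene order.

**If the gene returns:** Look for its exclusion in Prokka's log, or rerun Prokka with `--cdsrnaolap`. A full-length frame with close homologues in the same position supports reporting it as present with an annotation conflict. That does not establish enzyme activity.

**If it is still missing:** Search the assembly with tblastn, using the reference protein, and inspect the DNA between the expected neighbours before reporting an absence. If the contig ends too soon, report the gene as unresolved.

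How often this fault occurs is unknown, so check each case.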